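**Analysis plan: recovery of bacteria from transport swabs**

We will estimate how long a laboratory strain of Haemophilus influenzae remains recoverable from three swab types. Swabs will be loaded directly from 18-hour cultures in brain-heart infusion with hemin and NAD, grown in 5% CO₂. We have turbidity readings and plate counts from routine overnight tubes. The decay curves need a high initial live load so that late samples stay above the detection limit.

Standard practice starts the broth near pH 7.4, but the cells acidify it, and the live harvest may be only a quarter of that from a pH 9.0 start. That would shorten our measurable decay curves.

We will therefore first adjust cooled, autoclaved broth to pH 7.5, 8.5 and 9.0 with NaOH, filter it, supplement it and inoculate equally. Mean 18-hour plate counts across three days will decide the condition, since the benefit is not established for every strain. Before comparing swabs, we will check whether culture pH itself alters decay.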